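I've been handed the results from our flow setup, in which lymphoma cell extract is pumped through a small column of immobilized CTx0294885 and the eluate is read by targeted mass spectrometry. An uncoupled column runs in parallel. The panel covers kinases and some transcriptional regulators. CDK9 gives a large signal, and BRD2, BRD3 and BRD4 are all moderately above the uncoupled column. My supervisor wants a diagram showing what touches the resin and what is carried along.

My first impulse is to draw BRD4 hanging from CDK9, but a broad-spectrum resin would hold CDK9 whichever way BRD4 arrived. BRD2 and BRD3 tell me more, since neither has the tail motif that BRD4 uses to recruit the kinase. Enrichment of all three points to their shared bromodomains.

Pumping the extract through a column doesn't change that chemistry. Unrelated kinase inhibitors pick up this family, and CTx0294885 is among those that do so fairly weakly. Failing to spot an acetyl-lysine mimic in it wouldn't exclude binding.

I'll draw dashed lines from the resin to all three and caption them as putative direct binders, probably through their bromodomains, with indirect capture not excluded. Enrichment is all I have for this ligand.

Then I'll pretreat separate aliquots with increasing free ligand, JQ1 or a selective CDK9 inhibitor. Free ligand only tests specificity. If the BET inhibitor JQ1 displaces them, and they stay when CDK9 goes, I'll make the lines solid. Any protein that tracks CDK9 under the selective inhibitor gets redrawn as a passenger.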